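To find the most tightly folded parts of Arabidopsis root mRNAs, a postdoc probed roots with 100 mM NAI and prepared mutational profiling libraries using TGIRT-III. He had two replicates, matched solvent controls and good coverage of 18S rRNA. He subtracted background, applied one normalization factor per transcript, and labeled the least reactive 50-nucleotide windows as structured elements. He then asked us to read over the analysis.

The labels are premature, because his procedure may also select windows for being rich in adenine. Although adenine is among the best responders in many SHAPE experiments, its mutation rate can rise the least when TGIRT-III reads NAI adducts. A single factor per transcript carries that deficit into every window average.

The most useful revision is to recalculate the windows from C, G and U only. Any element that disappears lacks support from those bases and should not yet be called structured.

He should also quantify the effect, which has no established general size. Using unnormalized positions covered by 1,000 or more reads in each library, he should divide the mean background-subtracted rate of adenine by that of the remaining bases and see whether the replicates agree. Accessible, unpaired 18S positions will show whether adenine lags even without a partner.

For later modeling, normalizing each base separately is worth trying if adenine still tracks pairing in 18S, but it should stay only if it recovers that structure better. If adenine does not track pairing, he should leave it unconstrained.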